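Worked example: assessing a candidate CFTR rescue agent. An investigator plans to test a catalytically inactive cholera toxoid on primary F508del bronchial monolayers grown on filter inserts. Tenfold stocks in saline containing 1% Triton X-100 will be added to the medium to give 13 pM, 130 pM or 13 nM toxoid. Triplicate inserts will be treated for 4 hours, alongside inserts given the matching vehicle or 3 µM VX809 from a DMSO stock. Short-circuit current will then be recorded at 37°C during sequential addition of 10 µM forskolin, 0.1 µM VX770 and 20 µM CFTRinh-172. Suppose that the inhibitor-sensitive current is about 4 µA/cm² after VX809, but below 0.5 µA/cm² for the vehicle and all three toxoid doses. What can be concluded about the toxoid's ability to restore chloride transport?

Let's work out what the cells actually receive. A tenfold stock containing 1% Triton X-100 leaves 0.1% in the medium at every toxoid dose and in the matching vehicle. That is about 1.6 mM, roughly seven times the critical micelle concentration, and is a concentration routinely used to permeabilise cells. Here we apply it to living monolayers for four hours.

Could the epithelium escape? Mucus or protein in the medium might bind some detergent, but we would need to remove around nine tenths or more to approach a tolerable level. That is unlikely, so we should expect damaged membranes, lost junctions and cell detachment. Short-circuit current requires an intact, polarised layer that maintains ion gradients, so even rescued CFTR would give almost no inhibitor-sensitive signal.

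Now we look at the controls. VX809 comes from DMSO, so those inserts never encounter Triton. Their 4 µA/cm² shows that the cultures can be corrected and that the recording works, but says nothing about the health of the other inserts. The low vehicle current looks reassuring because uncorrected F508del cells give little current anyway, yet dead cells would give the same result.

We can therefore conclude nothing about the toxoid's ability to restore chloride transport, because the detergent has most likely destroyed those monolayers. We should check the recorded transepithelial resistance, expecting it to be near that of a bare filter. Then we repeat with toxoid in detergent-free buffer, using carrier albumin if adsorption is a concern, confirm resistance before and after treatment, and include VX809 in that same vehicle.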